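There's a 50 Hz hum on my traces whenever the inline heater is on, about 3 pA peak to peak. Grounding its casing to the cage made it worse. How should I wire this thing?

Remove the wire to the cage, which probably created a ground loop. The heater casing should have just one route to ground. With everything unplugged from the mains, check continuity between the casing and the controller's earth pin. If they are connected, add nothing. If the casing floats, run one short lead to your common ground point at the amplifier's signal ground. Never disconnect the mains safety earth.

Keep the controller outside the cage, on the amplifier's power strip, with its cable well away from the headstage. If hum remains, compare a model cell with a pipette in the bath:

- If only the bath hums, the saline is probably carrying it in, and emptying the line between heater and chamber should stop it. Check the heater for leaks, rechloride the bath electrode, add a drip chamber upstream and shield the outlet tubing with foil grounded at one end.
- If both hum and moving the cable changes it, you have pickup. Twist the power leads together, shield them and move the transformer further away.
- If both hum regardless of position, suspect another loop. Unplug any temperature output running to the digitiser.

Failing that, use a regulated linear DC supply or battery within the heater's rating. You lose feedback control, so monitor bath temperature and switch off whenever flow stops.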